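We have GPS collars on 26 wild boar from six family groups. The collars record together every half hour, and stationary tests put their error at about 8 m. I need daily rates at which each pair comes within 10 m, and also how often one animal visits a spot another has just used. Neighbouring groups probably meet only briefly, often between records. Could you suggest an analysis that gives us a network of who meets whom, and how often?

Each fix is a noisy snapshot of a continuous path. A movement model can fill the gaps and reveal brief meetings, but it also shifts positions away from the fixes. Each boar is smoothed separately, so nothing holds relatives together, and a few metres can push them beyond your threshold. Constant companions have many contacts to lose, and their losses can outweigh their gains. Build the analysis around checking this.

1. Fit a continuous-time movement model to each boar and predict on a shared one-minute grid. Compare displacements from the fixes with 10 m.
2. Weight position pairs by w = f(distance) × g(lag), with f equal to one within 10 m and zero outside. Direct contact uses zero lag only. For later visits, use g = exp(−lag/T), where T is the mean persistence of the deposited material, and keep the two directions separate.
3. Collapse predictions into half-hour windows before calculating daily rates, since more time steps inflate totals. Counting any close minute as a contact does not prevent losses, because neighbouring predictions are strongly correlated and can all stay too far apart.
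4. Most importantly, compare raw and interpolated rates pair by pair. Count pairs gained, lost, increased and decreased, separately within and between families. Inspect predicted separations wherever the fixes show contact.
5. Use the predictions to find and locate rare links. Where family contacts disappear, report raw rates alongside them. A joint movement model might help, but that remedy is untested here.
6. Repeat at 5 and 15 m and with other model fits. Thin fine-scale or simulated tracks, including animals travelling together, to half-hourly fixes and count missed and false contacts.

Neither set of rates is ground truth. Predictions also worsen as gaps lengthen, so treat stretches with missed fixes cautiously.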